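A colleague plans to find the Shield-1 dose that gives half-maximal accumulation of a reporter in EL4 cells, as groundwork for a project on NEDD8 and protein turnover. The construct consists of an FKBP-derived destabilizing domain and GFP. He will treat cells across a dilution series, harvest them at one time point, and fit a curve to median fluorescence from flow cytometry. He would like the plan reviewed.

Flow is an appropriate readout here. The reason for care in EL4 turnover experiments is that non-cleavable NEDD8, when fused directly to GFP's N-terminus, produces a protein that is dim for its abundance. Flow then understates accumulation, and the work calls for a SIINFEKL spacer and confirmation by blot.

That deficit depends on the junction between NEDD8 and GFP. Although the wider project concerns NEDD8, this construct contains only a destabilizing domain and GFP. Shield-1 protects it from degradation, and fluorescence rises as the protein builds up. There is no reason to add a spacer or to blot each dose.

The usual controls are enough. He should keep solvent concentration and treatment time constant, include vehicle-treated and untransduced cells, and gate on live singlets at fixed detector settings. The doses should span both the baseline and the plateau. He can then subtract autofluorescence, fit median signal against log concentration, and repeat with independent cultures.

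The titration should go ahead by flow as proposed.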